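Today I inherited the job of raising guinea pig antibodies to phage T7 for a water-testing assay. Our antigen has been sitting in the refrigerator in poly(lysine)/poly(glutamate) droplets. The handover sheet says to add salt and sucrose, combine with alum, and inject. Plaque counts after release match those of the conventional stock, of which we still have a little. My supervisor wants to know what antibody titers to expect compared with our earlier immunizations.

My first impulse is to promise the same titers, but plaques only tell me that the phage can infect bacteria. Both polypeptides will go into the syringe too. They could coat the capsid's antibody sites or crowd it off the alum, so I will predict less IgG, whatever poly(lysine)'s reputation as an adjuvant. Support is slim and comes from another virus, so I cannot quote a fold loss.

I need an unheated pilot most of all. With antigen and alum held constant, I will compare conventional phage in buffer, in release solution, and in release solution plus polypeptides with phage from the droplets. Another group will get polypeptides without phage. That separates vehicle, polymer, and encapsulation effects.

I will titrate IgG on native T7 and divide the droplet group's geometric mean by the buffer group's. The lower confidence bound must beat a margin I set now. If there is a deficit, I will check solution antibody binding and alum adsorption, then test whether removing the polymers restores the response.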